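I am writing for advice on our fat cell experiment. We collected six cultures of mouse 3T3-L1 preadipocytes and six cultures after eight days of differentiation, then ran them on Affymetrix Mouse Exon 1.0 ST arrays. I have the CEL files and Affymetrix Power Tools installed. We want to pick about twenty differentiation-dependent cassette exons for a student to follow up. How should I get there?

Differentiation moves many genes a long way, so your exon and gene estimates must respond equally to expression. Use RMA for both. The tempting alternative, PLIER exons with IterPLIER genes, overstates gene changes relative to exon changes. Your student would be chasing false skipping in induced genes and false inclusion in repressed ones.

Run `apt-probeset-summarize -a rma` with core probesets under `-s`, adding `-a dabg` and the antigenomic background probes. Run RMA again with core meta-probesets under `-m`. Leave the log2 output untransformed.

Count an exon as present at a stage if p < 0.05 in at least three cultures. Keep uniquely hybridizing exons present at either stage, provided half or more of their gene's exons are present at each. Test exon minus gene signal between stages.

Before choosing your twenty, correlate the splicing index (exon change minus gene change) with gene change, expecting roughly zero. A skipped-to-included ratio near 90:10 that flips between induced and repressed genes suggests an artifact. Even a clean list needs RT-PCR, since removing this bias does not validate any particular exon.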